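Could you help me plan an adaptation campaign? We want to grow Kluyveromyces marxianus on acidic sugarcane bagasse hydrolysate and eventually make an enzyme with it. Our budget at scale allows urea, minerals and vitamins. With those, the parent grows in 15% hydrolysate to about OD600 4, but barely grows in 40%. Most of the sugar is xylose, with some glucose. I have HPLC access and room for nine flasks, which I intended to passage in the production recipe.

I would enrich most of those flasks. Xylose is consumed after glucose, and poorly nourished cultures may stall before using it. Repeated transfers could then give you a hardy yeast that wastes your main sugar. Richer medium lets selection reach the xylose phase, and some resulting isolates can keep that ability on cheap supplements.

The evidence is slim and your species may differ, so run spent medium on the HPLC first. If xylose is already exhausted, you may not need enrichment. Otherwise, proceed as follows.

1. Give about six lines 10 g/L yeast extract. Give the rest 5 g/L urea, 6 g/L KH₂PO₄, 6.6 g/L K₂SO₄, 0.5 g/L MgSO₄·7H₂O, vitamins and trace elements. Keep aeration alike, since oxygen can also limit growth.
2. Begin at 15% hydrolysate. Supply an extra 20 g/L xylose below 30%, and 10 g/L from there to 50%. Include 50 mM potassium hydrogen phthalate, because pH climbs as acetate is consumed.
3. Inoculate each passage at OD600 0.1 or less, especially early. Larger inocula shelter unadapted cells.
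4. Transfer when growth levels off, verifying that xylose has gone. If a mineral line keeps stopping low with xylose left, start a branch in yeast extract.
5. Increase the hydrolysate whenever lag and final density cease improving, aiming for roughly 90%.
6. Test colonies from all nine lines in concentrated hydrolysate with your production supplements. Expect some enriched isolates to struggle. Choose on residual xylose and final biomass, and only then on lag. Growth on clean xylose medium cannot replace this test.

Once the enzyme construct is in, measure tolerance again, as the lag may lengthen. If you later want to save money by dropping vitamins, test that recipe separately.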